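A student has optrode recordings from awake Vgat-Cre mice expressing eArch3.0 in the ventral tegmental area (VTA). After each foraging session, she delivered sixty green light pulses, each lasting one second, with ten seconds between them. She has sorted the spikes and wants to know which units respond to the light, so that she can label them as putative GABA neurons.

Suppose a unit fires at rate r in darkness, and light removes a fraction s(t) of that firing. In bins of length T, the expected counts are rT without light and rT × (1 − mean s) with it. Dividing gives:

Remaining activity = 100 × light-on count / light-off count = 100 × (1 − mean s).

This ratio describes only the interval illuminated. In VTA GABA cell bodies, eArch3.0 suppression can shrink within a minute of steady light, so a short pulse cannot predict a long session, for which eNpHR3.0 is preferable. That preference rests on thin evidence and results vary among labs, so check it with full-length recordings before relying on it.

Here T is one second, and nothing is claimed beyond that second. The usual test therefore applies.

If light does nothing, s is zero and the bin labels are interchangeable. For each unit, subtract the mean count during pulses from the mean count in the preceding seconds. Shuffle the on and off labels many times, recomputing the difference. Accept units whose real decrease exceeds 95% of the shuffled values.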